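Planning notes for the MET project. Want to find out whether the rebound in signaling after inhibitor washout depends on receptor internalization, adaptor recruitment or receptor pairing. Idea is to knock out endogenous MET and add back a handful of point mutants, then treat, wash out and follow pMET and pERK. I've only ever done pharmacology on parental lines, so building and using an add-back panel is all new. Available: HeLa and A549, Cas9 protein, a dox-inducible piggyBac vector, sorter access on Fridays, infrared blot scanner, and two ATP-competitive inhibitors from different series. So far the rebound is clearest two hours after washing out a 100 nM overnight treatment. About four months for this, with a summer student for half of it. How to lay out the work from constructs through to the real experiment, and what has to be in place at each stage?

I'll build inducible pools in whichever line rebounds best, keeping the other for confirmation.

- In weeks 1 to 4, I'll knock out MET with Cas9 and two guides, sort surface-negative cells and confirm loss of HGF responsiveness. Meanwhile, I'll make and sequence guide-resistant wild type, kinase-dead K1110A, Y1003F (CBL binding) and Y1349F/Y1356F (adaptor docking), checking isoform numbering.
- In weeks 5 to 8, I'll transfect with transposase, include empty vector, select and freeze stocks. I'll titrate dox (about 1 to 1,000 ng/mL) and sort for parental surface levels, since overexpressed MET activates itself.
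- In weeks 9 to 10, wild-type add-back must reproduce the parental rebound before I continue. The student joins here. We'll titrate both inhibitors against pMET in each kinase-active line, since even mutations outside the pocket may weaken binding, and incomplete inhibition could look like a lost rebound. If a curve shifts, I'll check binding by NanoBRET and dose to match occupancy.
- In weeks 11 to 16, I'll treat overnight at 100 nM (or the matched dose), wash three times with warm medium and sample at 0, 0.5, 1, 2, 4 and 8 hours, keeping dox and HGF constant. I need three independent runs, DMSO and drug-maintained controls, and confirmation with the second inhibitor.

I'll normalize pY1234/1235 and pERK to their totals, judging the docking mutant by pMET because it should lose ERK signaling anyway. Total MET also matters, since overnight accumulation could explain the rebound.

Y1003F mainly affects degradation, so internalization needs an uptake assay and clathrin knockdown. Pairing lacks a clean point mutant, so I'll test its ligand-driven component with HGF blockade. Both can start in parental cells, which also covers me if the knockout slips.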